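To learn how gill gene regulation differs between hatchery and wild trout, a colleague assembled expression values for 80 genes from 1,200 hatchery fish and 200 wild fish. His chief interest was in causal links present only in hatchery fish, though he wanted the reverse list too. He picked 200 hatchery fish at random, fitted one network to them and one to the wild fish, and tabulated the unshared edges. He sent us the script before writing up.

Our main concern is that the script sets aside five sixths of the evidence for his chief question. Equal groups do make weak shared links less likely to look hatchery-specific. They also make true hatchery-specific links much harder to find, and across a network that effect usually dominates. Relying on one fit per group adds instability. We recommend this revision.

1. Resample the wild fish with replacement, 200 at a time, and fit a network to each of many draws. Record the proportion containing each edge as f(wild).
2. Resample the hatchery fish with replacement, 1,200 at a time, to obtain f(full) in the same way.
3. Sort hatchery-only candidates by f(full) − f(wild). This is the most important change.
4. Take many fresh sets of 200 hatchery fish without replacement and fit them to obtain f(reduced).
5. Sort wild-only candidates by f(wild) − f(reduced). His instinct to balance the groups is useful here, because it tends to lower the second term without weakening the first. AUROC usually stays the same or improves.
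6. Simulate pairs of networks with known differences, using 1,200 and 200 observations and realistic densities, effect sizes and distributions. Calculate AUROC and precision-recall area for each list, both ignoring and respecting arrow direction.
7. Use those simulations to decide between algorithms such as PC and FGES and to fix each list's cutoff, for instance at maximum F1. If a dependable short wild-only list is the priority, evaluate f(wild) − f(full) as well.

The write-up should present the scores as a rough ordering and acknowledge that weak shared links can remain on the hatchery list. The procedure has mainly been checked on sparse, linear Gaussian systems with size ratios up to ten. Its behavior with unmeasured common causes, such as water temperature, or with links that differ only in strength is unknown. Any further sampling should begin with wild fish.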